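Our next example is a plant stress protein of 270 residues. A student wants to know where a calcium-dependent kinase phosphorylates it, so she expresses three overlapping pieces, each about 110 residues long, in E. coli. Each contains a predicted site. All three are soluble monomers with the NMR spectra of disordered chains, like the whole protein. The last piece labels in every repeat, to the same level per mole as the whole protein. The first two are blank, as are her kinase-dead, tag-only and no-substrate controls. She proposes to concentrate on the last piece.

When would we distrust those blank lanes? We would worry if the predicted sites lay in or beside a folded domain, particularly in a long or poorly soluble bacterial fragment. Misfolding might then hide a site that a shorter piece would reveal. We would test nested pieces of about 120 residues before dropping the region, however bright the other lanes were.

But look at what she has. This protein is disordered throughout, and her pieces are already short, soluble and monomeric. There is no fold to go wrong and no aggregate to bury a site. Cutting them down further would add work without addressing any real doubt, so her reading is the right one.

She should set the first two regions aside and change the candidate residues in the last piece to alanine, or locate the phosphate by mass spectrometry. Then she should confirm the assignment in the whole protein and look for the modification in plant extracts. To learn whether it matters, she can ask whether alanine and glutamate versions rescue a null plant.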